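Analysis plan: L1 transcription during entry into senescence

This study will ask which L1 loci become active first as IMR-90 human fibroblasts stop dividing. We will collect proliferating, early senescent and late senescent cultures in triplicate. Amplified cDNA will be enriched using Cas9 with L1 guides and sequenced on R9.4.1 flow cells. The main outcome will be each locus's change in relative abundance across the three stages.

Dating the onset of weak transcription requires depth. In this material, conventional Cas9 preparation leaves fewer than a tenth of pores reading and a majority occupied by adapter, so active loci could appear silent.

The principal safeguard will be 3′ blocking, which virtually removes the adapter occupancy. Each 2 µg sample will receive 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ in 50 µL of 1× transferase buffer for two hours at 37 °C. Inactivation for 20 minutes at 75 °C and bead purification will precede dephosphorylation and cleavage.

Cleaved samples will receive 1.5 µL of thermolabile protease (Qiagen 19155) for 10 minutes at 56 °C, then 15 minutes at 70 °C, before dA-tailing and ligation. Digestion increases yield around fourfold, bringing the combined early-run gain to around fortyfold.

Reads will be assigned to loci by their unique flanks, and stages will be compared with a negative binomial model. All nine libraries entering that model will be both blocked and digested.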